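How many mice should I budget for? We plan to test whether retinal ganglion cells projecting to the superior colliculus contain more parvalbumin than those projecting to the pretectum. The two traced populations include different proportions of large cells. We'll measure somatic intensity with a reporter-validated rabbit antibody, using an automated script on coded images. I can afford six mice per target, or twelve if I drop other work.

Best answer: Observer bias is what people usually raise with intensity data, but your coded, automated analysis covers that.

Before calculating power, notice that your groups differ in composition. When a measurement responds differently to the kinds of things in a mixture, changing the mixture shifts the average by itself. That error returns in every replicate, so a larger sample just narrows the interval around a biased value.

For you, the troublesome ingredient is the large cells. One parvalbumin antibody can show them as dim while another shows them as bright, with both matching a genetic reporter. The evidence is mostly qualitative, and the explanation is unknown. If yours underreads them, whichever pathway has more large cells will seem poorer in parvalbumin than it is, with six mice or twelve.

So spend the first few animals checking the brightness differences with an independent antibody, which you need before calling them expression. Co-stain with one from another host, preferably against another epitope, and draw masks from the tracer. For cells clearly above background, take the background-subtracted means A and B and calculate d = log2(A/median A) − log2(B/median B), with medians from each field. Plot d against soma size, using animals as replicates. A gap of one unit between large and small cells means a twofold disagreement.

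If the disagreement is small beside the effect you seek, use the pilot's variation between mice to choose your number, and keep both antibodies. Otherwise, put the extra money into mass spectrometry of sorted, traced cells.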